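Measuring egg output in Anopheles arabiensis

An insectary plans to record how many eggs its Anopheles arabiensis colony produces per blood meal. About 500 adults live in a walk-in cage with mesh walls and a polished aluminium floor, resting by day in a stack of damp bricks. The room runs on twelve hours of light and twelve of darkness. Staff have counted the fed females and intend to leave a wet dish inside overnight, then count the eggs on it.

Place the dish beside the bricks and try a dim lamp aimed at it all night before adopting any count as the colony's output. In large, dark cages with reflective floors, the related Anopheles gambiae often lays on the floor, probably because shiny metal resembles water and a small unlit dish is hard to find. Dish counts then understate production. The remedy rests on limited experience with that species, so it needs validating for An. arabiensis.

Two to three days after feeding, cover a soaked sponge with filter paper in a 16 cm dish and set it out before dusk. Use a cool lamp at the faintest setting that picks out the dish, with little spill onto the metal. Keep the normal room cycle, and make sure its timer cannot cut the lamp's power.

Alternate lit and unlit collections. Each morning, count eggs in previously cleaned floor patches and scale up to the whole floor. Calculate the capture fraction as dish eggs / (dish eggs + floor eggs). If lighting helps, adopt the dimmest setting that keeps this fraction high.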